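A quick look at photocatalysts in DMSO-rich solvent suggests that deazaflavin is inferior to iridium. But that solvent, chosen to dissolve the iridium complex, speeds deazaflavin's breakdown under light. In aqueous buffer it works much faster.

Neutral buffer similarly undersells the enzyme caspase-8, which cuts its target gasdermin E better at the mild acidity of stressed cells. Nobody knows why. Each comparison partly measures how well the chosen conditions suit the contestant.

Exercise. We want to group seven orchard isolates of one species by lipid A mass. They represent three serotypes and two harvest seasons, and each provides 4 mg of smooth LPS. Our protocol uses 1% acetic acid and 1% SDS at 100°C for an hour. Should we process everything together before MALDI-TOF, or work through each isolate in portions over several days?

Solution. One batch imposes one condition on varied material, penalising whatever it suits least. Hydrolysis corresponds to the solvent or buffer, and a resistant isolate to the underrated catalyst. It could be misgrouped on the small fraction that it releases.

Choose portions, because an isolate can require around four times its relatives' acid, SDS and heating time, probably owing to its core. Check that a first portion loses its O-antigen ladder on a silver-stained gel. Otherwise, run four-hour time courses at 2%, then 4%, acid and SDS. Stop at the mildest that succeeds, as excess degrades lipid A. Verify escalated samples using independent LPS hydrolysed in 1 M acetic acid.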